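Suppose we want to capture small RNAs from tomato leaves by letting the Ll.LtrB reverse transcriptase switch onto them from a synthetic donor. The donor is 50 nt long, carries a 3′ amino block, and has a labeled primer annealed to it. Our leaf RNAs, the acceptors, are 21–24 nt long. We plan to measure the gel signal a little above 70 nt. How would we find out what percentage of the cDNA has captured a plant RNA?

You may be tempted to say that anything of that length must include tomato sequence. But think about what else is in the tube. There are plenty of donor molecules, and this enzyme can switch onto them even when they carry an amino block. It can land at an end or somewhere inside, so a partial second copy of the donor could pass for a small RNA. Sequenced clones tell us that donor-to-donor products are real. How common they are is unresolved, and whether our particular donor gives them is something we must test.

So we run the reaction twice, with and without leaf RNA, side by side on one gel. Signal just above 70 nt in the lane without leaf RNA cannot be capture.

That lane makes our decision. If it shows next to nothing there, we measure capture by intensity. If it shows appreciable signal, we clone and sequence the band from the full reaction, checking reads against the entire donor and counting only those with plant sequence. Until then, we report the intensity as a ceiling on capture.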